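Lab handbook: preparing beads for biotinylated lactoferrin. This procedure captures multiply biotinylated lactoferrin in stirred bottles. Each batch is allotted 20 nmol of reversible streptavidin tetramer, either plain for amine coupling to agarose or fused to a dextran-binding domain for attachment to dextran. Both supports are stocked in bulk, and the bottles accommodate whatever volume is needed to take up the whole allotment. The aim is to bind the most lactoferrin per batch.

Use the oriented fusion, as you ordinarily would.

1. Confirm what limits the batch. Fusion resins can lose to amine-coupled ones when bed volume is fixed, because they may saturate at a much lower ligand density. Here the amount of ligand is fixed and the volume is free, so both preparations contain 20 nmol and binding per molecule decides.

2. Add enough dextran to take up all the fusion, with some to spare. Unoccupied support lets detached ligand rebind, and the extra beads cost you no binding sites.

3. Estimate the bound mass in mg as nmol tetramer × 2 usable sites × efficiency × target kDa ÷ 1,000. Start with an efficiency of 0.75, compared with 0.5 for amine coupling, which can obstruct pockets. For an 80 kDa target, the fusion estimate is 2.4 mg.

4. Load about 80% of that, or 1.9 mg, to leave a margin.

5. Check a small portion by overloading it for 30 minutes and subtracting unbound protein from input, because these efficiencies have little testing behind them. Assay the eluate too, since bound protein is not always recovered.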